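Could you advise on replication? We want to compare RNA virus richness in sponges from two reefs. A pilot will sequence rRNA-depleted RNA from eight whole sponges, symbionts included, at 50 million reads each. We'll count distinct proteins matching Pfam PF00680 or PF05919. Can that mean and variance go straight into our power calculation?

Your sample size will depend on counts defined entirely by profile matches. Profiles inherit the breadth of their training sequences, so an extra family in training adds its own abundance and variation to the counts.

Both alignments have included reverse transcriptase (RT) relatives, which sponges and their bacteria may well express. I suspect that your counts would be inflated, making viruses seem commoner than they are and possibly leading you to collect too few animals.

Settle this in the pilot, since even an excellent match needn't be a viral RNA-dependent RNA polymerase (RdRp). Use a tree to sort each source alignment into RdRp and RT groups and, if both occur, build a profile from each. Rescore the hits, keep those clearly higher against RdRp, and confirm them by two other methods, such as PalmScan and Foldseek. Calculate your replication from the mean and variance of what remains.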